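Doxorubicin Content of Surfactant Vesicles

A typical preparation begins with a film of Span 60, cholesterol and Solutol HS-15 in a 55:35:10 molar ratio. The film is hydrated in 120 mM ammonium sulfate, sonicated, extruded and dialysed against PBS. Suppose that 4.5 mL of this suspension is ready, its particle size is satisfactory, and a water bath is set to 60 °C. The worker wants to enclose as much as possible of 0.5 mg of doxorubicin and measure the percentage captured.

Two choices matter most: leave the suspension unheated and replace the PBS. Although 60 °C suits rigid phospholipids, these membranes are permeable to doxorubicin at room temperature, and heat seems to dissipate their ammonium sulfate gradient. Alkaline Tris approximately doubles measured entrapment over PBS, probably by increasing the uncharged share of drug.

Immediately before use, exchange the vesicles into 0.1 M Tris, pH 9.0. To 4.5 mL, add 0.5 mL of 1 mg/mL doxorubicin in saline. Keep the tube dark at room temperature and sample at 15, 30 and 60 minutes, because entrapment may peak and decline. Pellet part of each sample at 4 °C. Dilute supernatant and unspun suspension equally in 1:1 isopropanol and Tris, and read at 482 nm against matched standards. The percentage entrapped is 100 × (1 − supernatant concentration/total concentration).

Expect about half to two thirds, and remove the remainder before use. Vesicles containing Tris reveal the substantial uptake that needs no gradient. A vesicle-free spin detects precipitation, and totals before and after loading detect degradation. These conditions rest on sparse evidence, so verify them against a heated portion.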